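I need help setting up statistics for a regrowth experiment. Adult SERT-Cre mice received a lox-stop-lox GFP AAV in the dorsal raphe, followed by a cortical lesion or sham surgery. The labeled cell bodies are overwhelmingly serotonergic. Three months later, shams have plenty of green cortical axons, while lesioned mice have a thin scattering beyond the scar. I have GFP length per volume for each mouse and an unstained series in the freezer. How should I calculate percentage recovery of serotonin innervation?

Your recovery estimate rests on a thin scattering of axons identified only by GFP. These vectors sometimes express without Cre, so around 1–10% of labeled ascending axons may be non-serotonergic despite a convincing injection site. Their share beyond your scar is unknown, and it could be larger if they were preferentially spared.

Thaw the spare series and stain both groups together for GFP, serotonin transporter (SERT) and serotonin. Image every measured field as a confocal stack, using a 63×/1.4 lens at one Airy unit. Retain segments along which SERT or serotonin tracks the GFP from plane to plane, disregarding mere crossings. Report retained length over total GFP length for each field and mouse.

Next, calculate confirmed length per volume for each animal. Divide the lesion mean by the sham mean, multiply by 100, and bootstrap over mice for an interval, provided raphe labeling is comparable.

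Present GFP-only length separately as unconfirmed, since some may be weakly stained serotonin axons. Nearby GFP-negative serotonin fibers at equal depth will show whether the antibodies worked there.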